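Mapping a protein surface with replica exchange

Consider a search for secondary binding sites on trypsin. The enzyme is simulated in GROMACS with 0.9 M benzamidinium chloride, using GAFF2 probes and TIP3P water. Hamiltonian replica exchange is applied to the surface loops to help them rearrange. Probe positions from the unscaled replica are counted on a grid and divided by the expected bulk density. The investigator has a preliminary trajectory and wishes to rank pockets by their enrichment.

Such a ranking assumes that the probes are dispersed in the bulk. Their positive charge seems to ensure this, but at this ionic strength the Debye length is only about 3 Å, and aromatic cations can still π-stack. Stacking lowers the free concentration, so pockets may open less often and the map may be distorted. Replica exchange cannot remove an association that the force field itself favours.

Begin with the unmodified trajectory. Calculate the radial distribution function between probe ring centres, together with cluster sizes. A strong peak at about 3.5–6 Å accompanied by lasting stacks indicates aggregation. If the probes already mix, leave them alone.

Otherwise, place an uncharged virtual site at the centre of each ring, and let these sites interact through

U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6],

with Rmin = 12 Å and ε = 0.0001 kcal/mol. In a GROMACS topology using sigma and epsilon, these become 1.069 nm and 0.0004184 kJ/mol. The penalty is roughly 53 kcal/mol at 4 Å, 3.6 at 5 Å and 0.4 at 6 Å, so it forbids stacks while barely affecting distant pairs.

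The repulsion must act only between virtual sites. Give the new atom type zero Lennard-Jones parameters and specify its self-interaction under nonbond_params. Ordinary combining rules would otherwise make it repel water and protein as well.

Repeat the pilot, verifying that the stacking peak has gone and that the distribution settles near one. Then run production and build the grid only from frames recorded after mixing.

Support for these parameters is limited to short simulations of protonated isoindoline in one force field, so they are starting values for benzamidinium and need this verification. The repulsion can also exclude genuine double occupancy of a pocket, and it should be omitted when self-association is the quantity of interest.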